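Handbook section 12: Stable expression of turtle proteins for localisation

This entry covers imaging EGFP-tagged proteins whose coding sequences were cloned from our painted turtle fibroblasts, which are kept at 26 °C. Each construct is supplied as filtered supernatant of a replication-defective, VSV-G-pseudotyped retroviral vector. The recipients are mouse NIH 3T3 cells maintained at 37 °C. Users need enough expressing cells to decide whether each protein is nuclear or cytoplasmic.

An image taken the morning after infection could wrongly condemn a good construct, because expression takes days to develop. Temperature needs no special handling here. A separate warm period is called for when the recipients are cool-grown reptile cells, since the vector works poorly at their growth temperature. In this procedure only the insert comes from a turtle, and the recipients are already at 37 °C. Follow the normal routine at biosafety level 2.

1. Start at about 40% confluence, because the vector needs dividing cells.
2. Add 2 mL per well of a six-well plate, using half supernatant and half complete medium. Include 4–8 µg/mL polybrene to help particles attach.
3. Set aside untreated and polybrene-only wells, which reveal background fluorescence and reagent toxicity.
4. Leave the plate in its usual incubator for sixteen hours, then change the medium to limit polybrene exposure.
5. Continue at 37 °C and image on day three, when the protein has accumulated.
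6. Confirm the fusion's size by immunoblot, since free EGFP would give a misleading location.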